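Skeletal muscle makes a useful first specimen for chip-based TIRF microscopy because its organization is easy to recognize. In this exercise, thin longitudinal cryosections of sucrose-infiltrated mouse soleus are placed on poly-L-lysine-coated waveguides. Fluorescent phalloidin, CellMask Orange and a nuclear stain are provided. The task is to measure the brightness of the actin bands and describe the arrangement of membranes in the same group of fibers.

Prepare two chips from successive sections, reserving one for phalloidin and one for CellMask. Although a single preparation seems economical, the two stains together leave brilliant specks on the waveguide that can raise actin readings. Phalloidin alone does not, and exchanging Atto647N for Atto565 does not prevent them. Counterstain nuclei on both chips to find the same fibers. Membrane dye adheres to the chip too, so fade this background with waveguide illumination until it settles before recording. These observations remain qualitative, so always inspect the surface around the actin section for specks.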